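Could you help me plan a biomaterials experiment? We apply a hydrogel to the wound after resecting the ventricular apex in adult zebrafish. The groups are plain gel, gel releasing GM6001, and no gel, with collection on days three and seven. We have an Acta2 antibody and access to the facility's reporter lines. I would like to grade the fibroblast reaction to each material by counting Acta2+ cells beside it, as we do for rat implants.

Fibroblasts in the resected zebrafish heart activate by inducing postnb and fn1a/b, with no detectable gain in acta2. GM6001 does increase interstitial Acta2+ cells, but they lack a col1a2 fibroblast reporter. Your count could therefore miss a reaction to plain gel and wrongly attribute one to loaded gel.

1. Use col1a2 or tcf21 reporter fish, and add uninjured controls. Include an endothelial marker such as fli1a, because endocardium expresses col1a2 too.
2. Grade each material by fibroblast abundance and by postnb and fn1a/b expression within fibroblasts. This is your main result.
3. Co-stain for Acta2 and nuclei. Use vascular smooth muscle to confirm that staining worked, then leave it out of the counts.
4. Classify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. The fibroblast share of the signal is double-positive / (double-positive + Acta2-only).

I would expect a share close to zero, but that rests on one reporter in hearts without gel. Let your own counts decide, and verify them with another fibroblast marker. Report unassigned Acta2+ cells as being of undetermined identity, and avoid "myofibroblast-like".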